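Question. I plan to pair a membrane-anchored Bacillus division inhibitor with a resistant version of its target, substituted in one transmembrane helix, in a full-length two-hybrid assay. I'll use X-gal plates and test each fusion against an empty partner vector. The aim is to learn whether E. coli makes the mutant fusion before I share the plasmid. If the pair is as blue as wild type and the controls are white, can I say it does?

Best answer. Self-activation is what most people would ask about, but white controls would exclude it.

Your setup resembles a risky one, in which a steady reporter signal is trusted to show that a mutation spares a native interaction. With helix substitutions, full-length colour can be unchanged although recruitment to the septum is gone. The reason is unknown, and the result can be a false claim of hyperactivation.

Your variant might well have that hidden defect, but you are asking only whether the fusion is made. Colour that depends on both plasmids requires both halves of the reporter, however the proteins behave in Bacillus.

So yes. Run the plates as planned, record that the mutant fusion is produced well enough to give a signal, and send the plasmid.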